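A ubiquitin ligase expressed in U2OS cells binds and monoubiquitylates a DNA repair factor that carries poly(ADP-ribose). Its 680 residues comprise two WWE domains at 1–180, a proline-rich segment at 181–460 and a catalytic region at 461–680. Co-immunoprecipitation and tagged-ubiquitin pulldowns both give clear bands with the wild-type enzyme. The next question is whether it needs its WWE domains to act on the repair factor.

The usual test mutates a conserved tryptophan in each domain, but it leaves damaged domains attached, where they may impair everything else. To see what follows, write a rough model:

Signal = background + E × F × (D + R).

Here E is expression, F is the functional fraction of enzyme, D is recruitment through the WWE domains, and R is recruitment through the remainder. Necessity means that R alone is inadequate.

Tryptophan substitutions reduce D but may also reduce F, so the signal can vanish even when R is large. Trimming to 461–680 removes D and any part of R supplied by the linker, giving the same false impression.

We therefore want D at zero with F and R preserved. The best candidate is 181–680, which lacks both folds and retains the proline-rich segment. Match its expression to wild type, estimate background with empty vector and an inactive RING mutant, and assay binding and modification separately.

Retained activity establishes dispensability in these conditions. Lost activity could still reflect F, so vary the boundary and check self-ubiquitylation. How often substitutions lower F is poorly established, so compare both designs directly.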